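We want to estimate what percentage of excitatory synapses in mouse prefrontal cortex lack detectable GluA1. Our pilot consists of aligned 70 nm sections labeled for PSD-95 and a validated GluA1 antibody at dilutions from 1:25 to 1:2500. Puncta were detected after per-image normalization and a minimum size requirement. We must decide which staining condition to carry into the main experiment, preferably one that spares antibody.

Every missed synapse will be scored as lacking GluA1, so begin with how detections arise.

Suppose a unit volume contains S synaptic and E nonsynaptic stainable sites, detected with efficiencies a and b. Let B count background specks that persist regardless of dilution. Detected synapse density and synaptic fraction are then

D = aS

F = aS/(aS + bE + B).

If B were large, dilution would make F collapse, warning you of understaining. If B is small and b falls in proportion to a, so that b = ka, efficiency cancels:

F ≈ S/(S + kE).

Validated antibodies under your kind of detection behave like the second case. Across a hundredfold dilution, F stays roughly level while D falls about two- to eightfold. Normalization and size filtering may explain this, but that is untested and the evidence is limited, so graph both from your pilot.

Compute D as colocalized detections per volume and F as colocalized detections per GluA1 punctum. Carry forward a dilution that preserves D, reserving F mainly for comparing antibodies. Your estimate is 100 × (1 − D/P), where P is PSD-95 punctum density, so any loss in D inflates it.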